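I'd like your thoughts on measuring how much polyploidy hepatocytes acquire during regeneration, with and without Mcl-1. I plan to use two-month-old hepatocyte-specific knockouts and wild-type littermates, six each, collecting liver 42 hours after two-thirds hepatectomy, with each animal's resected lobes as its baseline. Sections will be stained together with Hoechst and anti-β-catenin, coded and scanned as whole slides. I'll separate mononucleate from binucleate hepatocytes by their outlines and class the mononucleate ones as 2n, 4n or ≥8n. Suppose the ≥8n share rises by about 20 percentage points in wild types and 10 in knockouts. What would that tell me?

Let's put 42 hours on the regeneration timeline. In mice, that is around the peak of the first wave of hepatocyte DNA synthesis, with much of the mitosis still to come. Hoechst reports DNA content, so a tetraploid cell in late S or G2 looks 8n even if it will shortly divide into two 4n daughters. Our resected lobes are largely quiescent, so subtracting them doesn't remove this effect.

Could it account for 20 points? It easily could, because tetraploid hepatocytes are common at this age and a large fraction of hepatocytes are cycling at that time. A smaller rise in knockouts could then reflect fewer cells entering S phase, or different timing, with no difference in lasting polyploidy. The β-catenin outlines tell us how many nuclei a cell has, but cannot resolve this.

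We also have unequal starting points to consider. Mcl-1 loss causes ongoing hepatocyte apoptosis and compensatory proliferation, so knockouts may already have more ≥8n cells and a different pool available to move into that class. Paired baselines will reveal this, but subtraction won't necessarily correct it.

So we could say that knockouts show a smaller rise in cells with high DNA content at 42 hours, most likely dominated by cell-cycle differences. We couldn't say that they acquire half as much polyploidy. For that, we should collect at roughly 10 to 14 days, confirm that proliferation has subsided, and compare Ki-67-negative hepatocytes with each animal's baseline, reporting absolute shares too. The 42-hour group, with EdU and phospho-histone H3 staining, would then tell us about regeneration kinetics.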